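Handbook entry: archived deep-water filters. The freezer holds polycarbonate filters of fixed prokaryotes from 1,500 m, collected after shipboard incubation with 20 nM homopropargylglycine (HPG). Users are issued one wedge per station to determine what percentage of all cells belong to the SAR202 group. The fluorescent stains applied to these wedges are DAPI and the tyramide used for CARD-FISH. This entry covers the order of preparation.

Embed these wedges first, as usual. Embedding needs postponing when a faint HPG signal is to be developed by a click reaction, because agarose present during clicking raises background and hides weakly active cells. These wedges receive only DAPI and tyramide. Their HPG is never stained and plays no part in the count, so that problem cannot arise.

1. Coat the wedge in 0.1% low-melting agarose and dry it, so that cells stay attached during later treatments.
2. Permeabilise with lysozyme to admit the bulky enzyme-linked probe, and inactivate endogenous peroxidases to prevent false signals.
3. Hybridise and wash at the stringency specified for the probe, which keeps binding specific.
4. Develop with fluorescent tyramide, which amplifies the signal from cells with few ribosomes, and wash away the excess.
5. Counterstain with DAPI and count on the membrane, where amplified signals are normally readable.
6. Divide probe-positive cells by DAPI cells and multiply by 100. Check a nonsense-probe control alongside to reveal nonspecific staining.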